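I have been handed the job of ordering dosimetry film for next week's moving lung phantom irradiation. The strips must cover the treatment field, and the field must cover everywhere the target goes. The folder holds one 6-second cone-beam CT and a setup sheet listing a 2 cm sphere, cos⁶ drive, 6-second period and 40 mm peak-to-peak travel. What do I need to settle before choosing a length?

I cannot size the field from that image. Away from exhale, the sphere appears in too few projections to outline. Its envelope survives to 10 mm amplitude, then abruptly collapses, staying near 1.2 times the static volume from 15 mm. My amplitude is 20 mm, so I expect about 5 cc of a 17 cc path. I will start from diameter plus travel, 60 mm, and add margins. Since those cutoffs rest on one phantom setup, I will check our envelope with a 4DCT maximum intensity projection or a 60-second scan before ordering.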